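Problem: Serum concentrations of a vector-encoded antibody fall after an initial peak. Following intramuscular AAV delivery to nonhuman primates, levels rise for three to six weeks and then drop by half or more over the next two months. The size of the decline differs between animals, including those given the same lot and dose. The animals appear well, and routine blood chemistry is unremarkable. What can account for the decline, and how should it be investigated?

The likeliest causes are an anti-drug antibody (ADA) response, if levels keep falling, and ordinary settling, if they plateau. Both vary between animals and usually leave health and blood chemistry unaffected.

1. ADA can accelerate clearance or mask the antibody in the assay, often driving levels very low. In future cohorts, use species-matched constant regions and near-germline variable domains (even mouse ones can be tolerated), restrict expression in antigen-presenting cells with a muscle promoter or miR-142 target sites, and consider temporary rapamycin from around dosing if ADA has caused failure. Established responses are hard to reverse.
2. T cells against capsid or transgene may remove transduced fibers. Routine panels can miss this, especially without creatine kinase. CpG depletion and prophylactic immunosuppression reduce the risk.
3. Expression may settle to a plateau at half the peak or less by about three months, or undergo promoter silencing, particularly with CMV. A stable, adequate plateau needs no action, while continued silencing calls for another promoter.

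Start with banked sera from baseline, peak and decline, run together to exclude assay drift. Measure ADA with a drug-tolerant method such as acid dissociation, since circulating antibody can hide it. Also spike a known amount of antibody into baseline and late sera. Poor recovery in late samples indicates masking, which calls for another assay format or mass spectrometry. ADA that keeps rising as concentrations collapse and the biological effect fades largely settles the question. A small, transient rise near peak expression is compatible with durable activity.

If levels keep falling and ADA is absent, measure creatine kinase, run interferon gamma ELISpot with capsid and transgene peptides, and biopsy the injection site for vector DNA, transgene RNA and histology. Low DNA with CD8 infiltrates and fiber damage suggests cell loss. Retained DNA with little RNA suggests silencing, while preserved RNA points back to clearance. Compare with animals whose levels held up, and tattoo injection sites at dosing, because a misplaced biopsy mimics vector loss.

If the cause remains unclear, give a small intravenous dose of purified antibody and follow its half-life. Rapid disappearance indicates clearance, whereas normal kinetics indicate reduced production.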